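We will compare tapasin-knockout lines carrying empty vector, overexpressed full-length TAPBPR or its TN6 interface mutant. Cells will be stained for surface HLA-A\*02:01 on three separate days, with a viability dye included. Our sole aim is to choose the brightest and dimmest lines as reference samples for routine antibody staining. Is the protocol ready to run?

**Comments.** Dead cells binding antibody would be the obvious objection, but the dye excludes them.

The panel also includes a nominally dead protein at high abundance, where spared activity can produce a large signal. Full-length TN6 does rescue HLA-A\*02:01, probably by chaperoning nascent molecules, despite losing binding to folded ones. This misleads anyone who treats it as zero or reads rescue as editing, a purpose that needs a surface-reaching anchor.

You are choosing lines by measured brightness alone, and the route by which HLA arrives cannot invalidate that choice. Proceed as drafted.

1. Keep the existing constructs.
2. Stain all three lines identically on each day.
3. Rank them by median live-cell fluorescence, and bank the brightest and dimmest.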